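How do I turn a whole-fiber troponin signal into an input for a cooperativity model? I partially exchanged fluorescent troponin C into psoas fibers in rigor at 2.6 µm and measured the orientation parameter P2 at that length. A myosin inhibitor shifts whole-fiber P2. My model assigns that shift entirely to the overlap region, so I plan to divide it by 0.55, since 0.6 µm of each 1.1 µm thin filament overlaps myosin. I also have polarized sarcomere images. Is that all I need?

Measure what fraction of your probes lies in overlap before dividing by anything. Troponin C introduced in rigor tends to be richer in the I-band, probably because the overlap lattice is harder to enter. Whole-fiber P2 weights regions by their fluorescence, so using the length fraction would probably underestimate the overlap response and the coupling you infer from it.

Measure your point spread function (PSF), then fit total intensity with blurred overlap and I-band densities, ρO and ρI. Allow for nonspecific binding, starting at 10%. The bias is not reported everywhere, so see whether equal densities describe your images just as well.

The overlap share of specific signal is w = 0.6ρO / (0.6ρO + 0.5ρI). Divide your shift by w, which reduces to 0.55 only with even labeling.

You can also test your assumption that the I-band stays unchanged. Fit each region, with and without inhibitor, using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ denotes convolution. The brightness-weighted average should reproduce your whole-fiber value.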